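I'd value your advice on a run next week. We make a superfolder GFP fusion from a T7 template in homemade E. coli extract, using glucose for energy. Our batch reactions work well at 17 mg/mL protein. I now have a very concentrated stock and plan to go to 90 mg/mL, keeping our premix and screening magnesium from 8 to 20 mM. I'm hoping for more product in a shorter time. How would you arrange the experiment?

Make nucleoside triphosphates (NTPs) your first variable. With an unchanged premix, 90 mg/mL may yield far less than 17 mg/mL across your whole magnesium screen. The more extract you use, the more NTPs it needs, even though those higher levels would inhibit your current reaction.

First, confirm the stock by a protein assay so that RNA doesn't inflate your figure. Remake the premix without NTPs. Prepare them separately so that 1× delivers ATP and GTP at 1 mM each and CTP and UTP at 0.67 mM each.

Next comes the essential experiment. Cross your two extract concentrations with 1×, 2× and 3× NTPs. I would expect the dense reaction to prefer one of the higher doses. If 3× still beats 2×, work up toward 6×. Any later change of fuel calls for a fresh titration.

Then do your magnesium screen at the winning dose. Include what the extract contributes, and remember that each additional 1× supplies around 3.3 mM of nucleotide that binds magnesium.

For the readout, skip boiling, separate the samples by SDS-PAGE, and compare the fluorescent product band with purified standards in neighboring lanes. This much extract has a strong glow of its own.

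Repeat on other days to establish that the benefit holds and that the best dose increases with extract. The evidence comes from a single extract preparation method and one reporter under a native promoter, so the doses are only starting points for T7.

In batch, you will probably regain much of your present yield without greatly exceeding it. For speed, try dialyzing the reaction through a 10 kDa membrane against about 30 volumes of stirred feed. Titrate NTPs again from 1×, because dialysis lowers the requirement. Something near 1 mg/mL in a couple of hours is possible, but expect considerable variation between runs.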